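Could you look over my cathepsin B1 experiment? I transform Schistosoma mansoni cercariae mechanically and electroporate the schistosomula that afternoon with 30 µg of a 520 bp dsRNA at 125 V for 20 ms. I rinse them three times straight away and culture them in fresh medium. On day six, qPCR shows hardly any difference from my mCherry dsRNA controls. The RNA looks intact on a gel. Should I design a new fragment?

Keep the fragment for now, and leave it in the culture. At this age, long dsRNA silences mainly through continued soaking, probably because the gut starts ingesting it almost immediately. Your rinses remove that supply. After a pulse and a wash, expect only 0–15% knockdown of gut transcripts such as yours, and about half for tegument transcripts. Soaking alone usually exceeds 75% for both. Protocols that tip the whole cuvette into the well include a soak without saying so.

Skip the pulse and keep about 400 worms for six days in 1 ml of Basch Medium 169 with 5% serum and 30 µg/ml dsRNA. Treat the mCherry controls identically. Put your qPCR primers outside the fragment, because leftover template DNA can hide silencing, and measure cathepsin activity too.

This advice rests on limited evidence, and results differ between laboratories. Check it by splitting your next few batches between your present routine and the soak, each with its own control. Consider redesigning the fragment only if soaking also fails.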